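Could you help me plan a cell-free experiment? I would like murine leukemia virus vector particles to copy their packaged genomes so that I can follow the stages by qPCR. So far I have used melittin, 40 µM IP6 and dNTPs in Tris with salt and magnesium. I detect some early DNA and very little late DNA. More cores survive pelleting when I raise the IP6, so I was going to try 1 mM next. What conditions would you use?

Leave IP6 where it is and add ribonucleotides, which your mix is missing. Core survival is a misleading guide: it improves into millimolar IP6, while synthesis is best at 40–80 µM and drops above 160 µM. Likewise, all four ribonucleotides stabilize cores, yet only ATP or CTP works alone, at 6.7 mM.

First, set final ATP/GTP/UTP/CTP to 6.7/1.75/0.7/0.18 mM with neutralized solutions. Don't economize, because a fivefold dilution severely impairs synthesis.

Second, use dATP/dCTP/dGTP/dTTP at 52/60/46/80 µM, with 25 mM Tris (pH 7.4), 75 mM NaCl, 3.3 mM MgCl₂ and 6.25 µg/mL melittin. Make the whole mix at double strength.

Third, remove plasmid with DNase and inactivate it. Give 8 µL of particles 10 µL of mix and 2 µL of water, allow 10 hours at 37 °C, and column-purify for qPCR.

Finally, judge success by DNA yield. Dropping ribonucleotides, IP6, melittin or dNTPs, or adding AZT triphosphate, should each cut it substantially. Check the first especially, because the requirement may shift with higher dNTPs or different free magnesium.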